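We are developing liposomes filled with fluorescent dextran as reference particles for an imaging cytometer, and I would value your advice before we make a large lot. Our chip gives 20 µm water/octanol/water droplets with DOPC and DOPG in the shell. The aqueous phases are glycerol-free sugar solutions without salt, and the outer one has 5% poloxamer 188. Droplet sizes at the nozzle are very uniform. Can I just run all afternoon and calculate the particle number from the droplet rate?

Collect a few minutes' worth first, since the droplet rate could greatly overstate your particle number. When glycerol is missing, that much poloxamer can destroy liposomes as they shed octanol. For reasons still unknown, it ruins batches in some labs and works routinely in others.

1. Label the membranes and count the liposomes that still enclose dextran. If they are abundant and free of caps, scale up unchanged.

2. If you mostly see loose oil in fluorescent liquid, try 0.1% w/v poloxamer in the outer phase and 0.02% in the inner phase, then recount.

3. If the liposomes survive with oil attached, give them half a minute at about 1 mm/s in a channel roughly 17 µm high. Increase the lipid or its negative charge, starting from 25 mg/mL at two parts DOPG to one part DOPC.

4. Reserve centrifugation, at 2,000 × g for one minute, for caps that remain. It broadens the size distribution, which matters for reference particles.

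Only one setup underlies these settings, so assign the lot's concentration from direct counts of filled liposomes.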